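A microbiologist ordinarily assumes that one colony grew from one cell. Yet yeast missing an enzyme that cuts the wall between mother and daughter remain clustered in rich broth, and each cluster yields one colony. The count comes out low, so separation must be checked under a microscope.

Any census of groups understates its members if some groups hold more than one.

**Exercise.**

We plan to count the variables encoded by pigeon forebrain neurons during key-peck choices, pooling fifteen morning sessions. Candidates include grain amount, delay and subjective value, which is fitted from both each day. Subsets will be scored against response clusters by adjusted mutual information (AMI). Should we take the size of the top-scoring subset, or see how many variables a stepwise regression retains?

**Solution.** Clusters stand in for colonies, and variables for cells. Subjective value correlates with amount and delay and shifts between days, so two variables could share a cluster. This probably contributes to AMI's undercounting in macaque cortex. It is only a suspicion in pigeons, but we might credit the birds with too simple a code.

No microscope shows the variables inside a cluster, so prefer the regression count and regard the AMI peak as conservative. Retain variables while each explains at least another 5% of responses, and only then ask AMI which subset of that size fits best. Test the suspicion by simulating known variables with the birds' correlations, noise and daily variation, and counting how many the peak recovers.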